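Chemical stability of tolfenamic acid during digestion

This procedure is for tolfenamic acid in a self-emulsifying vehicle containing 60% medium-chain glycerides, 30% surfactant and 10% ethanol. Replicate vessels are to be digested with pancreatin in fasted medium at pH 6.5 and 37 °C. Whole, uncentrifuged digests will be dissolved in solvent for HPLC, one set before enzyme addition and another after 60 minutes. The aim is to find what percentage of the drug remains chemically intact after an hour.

The two planned times are sufficient. An early sample matters when the measurement is aqueous drug, because in this vehicle tolfenamic acid moves into dense oil and some precipitate within minutes of enzyme addition, and the final aqueous value need not be the lowest. Here the entire digest is dissolved, so drug is counted whichever phase it occupies.

1. Prepare replicate vessels with the same amount of formulation, so that starting and final drug contents are comparable.
2. Dissolve the starting set in solvent before enzyme addition. This establishes how much intact drug is initially present.
3. Digest the remaining set for 60 minutes, then inhibit lipase and add solvent, so that digestion ends at the intended time.
4. Make sure all oil and precipitate dissolve, including material on the vessel walls, because drug left behind would look like degradation.
5. Assay the parent drug by HPLC and correct for dilution, since enzyme, titrant and solvent add volume.
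6. Divide the final amount by the starting amount, multiply by 100, and report this as the percentage intact at one hour.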